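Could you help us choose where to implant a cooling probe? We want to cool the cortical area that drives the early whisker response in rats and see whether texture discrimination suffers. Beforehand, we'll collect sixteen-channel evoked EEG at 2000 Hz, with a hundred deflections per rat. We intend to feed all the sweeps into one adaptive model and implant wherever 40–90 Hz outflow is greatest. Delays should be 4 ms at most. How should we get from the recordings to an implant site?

Your implant site depends on which area ranks first, and that ranking is where the pooled model is weak. At your sampling rate, a General Linear Kalman Filter fitted across all sweeps with customary constants cannot tell the true driver from the next strongest site. It may still reproduce the EEG beautifully, so you could cool the wrong area with no warning.

Build the ranking from individual sweeps instead.

1. Leave the data at 2000 Hz and use eight lags to span your 4 ms.
2. Set both adaptation constants to 0.02.
3. Run the filter on one sweep at a time, and calculate squared partial directed coherence for each.
4. Average those values within each rat, then sum each site's outgoing connections over 40–90 Hz.
5. Compare the peak times with the known whisker response, bearing in mind that individual fits adapt more slowly and place peaks less precisely.

This recovers the driver and its targets in recordings like yours. Since your surgery depends on location more than timing, accept the coarser latencies and place the probe using the averaged single-sweep ranking.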